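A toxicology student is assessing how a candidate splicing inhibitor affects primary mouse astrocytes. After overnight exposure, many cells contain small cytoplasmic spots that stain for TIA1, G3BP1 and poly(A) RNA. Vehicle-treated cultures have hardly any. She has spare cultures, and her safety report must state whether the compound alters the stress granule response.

**1. How can she find out what the spots are?**

Her markers are shared by other assemblies, so she needs further tests, with arsenite-induced granules as the reference. She should co-stain G3BP1 with eIF3b, eIF4B and RPS6 and score each by line profile. Separate cultures receive cycloheximide (100 μg/ml, 30 min), which dissolves canonical granules by trapping mRNA in polysomes, or ISRIB beforehand (5 μM, 3 h). She should also determine the ratio of phosphorylated to total eIF2α.

Spots resembling madrasin's lack all three proteins, resist both drugs and arise without increased phosphorylation. These, like untested spots, are termed "stress-like granules". No single test decides, because noncanonical stress granules may lack eIF3 or bypass eIF2α.

**2. Which experiment reveals the direction of the effect?**

A stress challenge does, and it matters most. Splicing inhibition can almost eliminate canonical assembly, but resting controls offer nothing to reduce. She should treat with vehicle or compound for several durations, each with and without 0.25 mM arsenite in the final 30 min. She then compares the percentage of positive cells and granule area, nesting areas within independent experiments. Any suppression needs confirming with a mechanistically different inhibitor, SF3B1 knockdown and a second stressor such as thapsigargin. The supporting evidence comes largely from one human cancer line, so she must titrate doses and times for astrocytes.

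**3. If assembly is suppressed, how can she explain it?**

The likely cause is a shortage of cytoplasmic mRNA. She should check that arsenite still raises eIF2α phosphorylation, that cytoplasmic FISH signal drops and that washout restores granules. Ethynyluridine labeling shows whether transcription is blocked, which would also suppress them. Transfecting mRNA may partly rescue assembly, but she needs transfected controls without arsenite, since mRNA alone can induce granules in up to half of cells. None of this proves that the original spots result from impaired splicing.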